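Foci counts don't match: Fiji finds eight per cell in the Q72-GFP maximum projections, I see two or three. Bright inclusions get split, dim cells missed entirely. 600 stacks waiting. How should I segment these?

Segment cells first, then find foci relative to each cell's own background, since one global threshold can't handle that brightness range.

- Outline cells with Cellpose, using brightfield if available or log-scaled GFP to recover dim cells.
- Blur the original projection (Gaussian sigma 1 to 2 pixels), subtract camera background and divide each cell by its median intensity.
- Start with a threshold of twice the median and a minimum area of four pixels. Fill holes and count connected objects. Skip watershed and Find Maxima, which can split bright inclusions.

Tune on about 50 hand-counted cells, including diffuse ones, then validate on another 50 and batch with fixed settings, saving overlays. If counts still disagree, check for saturation and report the fraction of cells with any inclusion, which tolerates splitting.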